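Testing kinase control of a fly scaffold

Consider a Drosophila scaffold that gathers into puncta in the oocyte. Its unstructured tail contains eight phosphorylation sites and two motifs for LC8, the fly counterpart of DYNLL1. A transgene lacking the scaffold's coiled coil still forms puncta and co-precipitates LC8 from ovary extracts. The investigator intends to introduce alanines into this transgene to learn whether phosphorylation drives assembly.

Begin by reserving each motif's whole predicted footprint: the anchor, at least five upstream residues and a small downstream margin. Mutate only outside sites in the main transgene. Test reserved sites separately, singly and together, comparing binding and puncta with parental and anchor-disabled controls, all lacking the coiled coil. Sparing anchors alone falls short because flanking substitutions can weaken binding, and modest losses at two motifs can combine to mimic a need for phosphorylation. These boundaries are borrowed from DYNLL1, so check them by comparing binding of unphosphorylated wild-type and mutant fragments.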